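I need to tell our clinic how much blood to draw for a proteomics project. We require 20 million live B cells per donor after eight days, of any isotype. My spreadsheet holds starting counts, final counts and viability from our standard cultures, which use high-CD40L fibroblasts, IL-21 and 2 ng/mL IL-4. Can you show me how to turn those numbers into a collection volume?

Settle the medium before calculating the volume, because your spreadsheet may understate what these cells can do. You have no need for IgE, and IL-4 at your dose can depress survival and yield when IL-21 is present, particularly on high-CD40L feeders. Budgeting from that recipe could mean requesting perhaps twice the blood you need.

First, split cells from several donors between your current medium and 10 ng/mL IL-21 with no IL-4. Use randomised replicate wells at the same feeder density, and make sure the feeders were not engineered to secrete IL-4. The size of the benefit is uncertain across donors and feeder lines, so measure it directly.

Next, calculate fold expansion as live B cells on day eight divided by B cells seeded. Confirm the better recipe in new donors, in your production vessels.

Finally, use blood volume in mL = 20,000,000 ÷ (fold expansion × purified B cells recovered per mL). Take both inputs from the low end of your confirmed range. Keep one recipe for every donor, since IL-4 also changes protein expression.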